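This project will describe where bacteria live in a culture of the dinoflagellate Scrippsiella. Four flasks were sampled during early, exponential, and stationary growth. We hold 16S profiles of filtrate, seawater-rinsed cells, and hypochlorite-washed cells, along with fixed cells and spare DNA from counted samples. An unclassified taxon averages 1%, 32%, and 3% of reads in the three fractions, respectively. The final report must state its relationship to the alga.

We will report this taxon as closely associated, with its location unresolved until imaging is complete. Association rests on its enrichment in rinsed cells over filtrate. We will quote the fall from 32% to 3% without converting it into an internal proportion. Surface attachment could produce that fall, but so could an endosymbiont with a plentiful extracellular stage or with DNA damaged inside the host. Such damage is unproven, so we will apply no correction.

Location will be decided by taxon-specific fluorescence in situ hybridization (FISH), using an antisense control and orthogonal views of confocal stacks. We will examine many cells from each growth phase and seek confirmation by transmission electron microscopy. Phylogenetic placement will test for membership of an obligately intracellular group, and 18S sequencing will screen for other hosts.

Using digital PCR and FISH flow cytometry, we will estimate bacteria per positive cell as taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). This figure will include attached bacteria.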